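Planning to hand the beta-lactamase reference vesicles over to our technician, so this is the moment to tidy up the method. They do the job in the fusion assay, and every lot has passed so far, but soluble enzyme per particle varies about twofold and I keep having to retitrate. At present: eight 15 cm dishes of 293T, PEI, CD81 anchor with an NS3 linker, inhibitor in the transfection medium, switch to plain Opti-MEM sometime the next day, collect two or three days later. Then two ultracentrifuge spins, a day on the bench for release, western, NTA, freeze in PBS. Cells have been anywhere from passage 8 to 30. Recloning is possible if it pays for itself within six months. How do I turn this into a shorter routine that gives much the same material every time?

Leave out the inhibitor and drop the day on the bench. NS3 appears to cut slowly enough for the enzyme to load anyway, while vesicles made with inhibitor can stay almost uncleaved despite washing. Expect little further release after isolation. Variable inhibitor carryover and switch times are my best bet for the twofold spread, followed by harvest day and passage.

I'd give your technician this routine:

- Bank the cells and use passages 8 to 18. Transfect without inhibitor at 70 to 80% confluence from a fixed seeding count, with one plasmid lot and fixed amounts, typically 20 µg DNA and 60 µg PEI per dish.
- At 18 hours, switch to plain Opti-MEM. Collect 48 hours later.
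- Clear at 2,000 g, filter at 0.45 µm, concentrate on a 100 kDa filter and run a size exclusion column. This replaces both ultracentrifuge spins and removes unenclosed enzyme.
- Freeze single-use aliquots the same day at −80°C in PBS with 25 mM HEPES, 25 mM trehalose and 0.2% albumin, since plain PBS loses vesicles. Do NTA before adding albumin.

Fill by enzyme activity, using nitrocefin with and without detergent to estimate the enclosed amount. Anchored enzyme also reacts, so keep one western for cleavage. Once three lots match a retained reference within about 20% in the fusion assay, replace retitration with a single mid-curve check.

Your construct may cleave faster, so before handing over, split one batch with and without inhibitor and choose by soluble enzyme per particle. Blot before and after a day on the bench to confirm that step can go, and compare the column against your spins. If loading still wanders, check producer lysates for uneven expression.

I wouldn't reclone the linker. A DnaB mini-intein may give more soluble enzyme, but means revalidating a working reagent. A stable line pays only if transfection proves variable and you prepare lots monthly or more often. The bigger saving is probably pooling several harvests into a six-month supply and titrating once, with a stability check midway.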